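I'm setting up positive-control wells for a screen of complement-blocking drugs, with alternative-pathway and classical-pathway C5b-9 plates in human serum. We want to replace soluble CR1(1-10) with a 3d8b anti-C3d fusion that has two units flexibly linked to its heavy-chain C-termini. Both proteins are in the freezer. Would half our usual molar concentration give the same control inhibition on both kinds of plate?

Don't halve it across the board. Mole for mole, such fusions beat the monomer roughly 6- to 12-fold in human alternative-pathway assays. Classical inhibition is potent but lacks that boost, so applying the larger factor everywhere could leave those controls underinhibited.

Run paired titrations on both plate types, counting moles of intact protein and keeping serum conditions identical within each. Calculate monomer IC50 over fusion IC50 and compare pathways. Try first a separate potency expectation from each ratio, then read each plate's control concentration from its own fusion curve.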